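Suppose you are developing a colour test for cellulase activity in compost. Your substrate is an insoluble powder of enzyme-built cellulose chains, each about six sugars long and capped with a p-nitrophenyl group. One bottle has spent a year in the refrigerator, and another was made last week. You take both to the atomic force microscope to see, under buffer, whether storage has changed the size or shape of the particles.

Most of us would reach for graphite, hoping the aromatic cap will stick. You would see soft, round, badly tracked features of believable height, and might blame storage. Yet even fresh material looks like that on graphite. Use mica, where it appears as rigid sheets.

For each bottle, dry 60 µL at 4 mg/mL on a freshly cleaved square centimetre for 16 hours. Rinse, rehydrate in pH 5.0 acetate buffer, and tap gently over isolated sheets. The evidence is slim and never-dried mounting is untested, so rescan your outlines and report them as mica-bound, dried and rehydrated.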